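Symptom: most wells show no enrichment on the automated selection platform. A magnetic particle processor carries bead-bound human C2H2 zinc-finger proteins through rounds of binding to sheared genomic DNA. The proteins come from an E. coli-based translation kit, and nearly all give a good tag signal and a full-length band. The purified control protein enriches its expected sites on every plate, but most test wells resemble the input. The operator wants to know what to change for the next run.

Change the protein source before adjusting the robot. Remake the proteins as N-terminal eGFP fusions from SP6 templates in wheat germ extract, and repeat the selection with zinc in the buffer. Tag signals and bands establish only that protein was made. Bacterial translation yields motifs for around a tenth of these arrays, and human lysate does little better, whereas wheat germ works for about half. The gap is not precisely established, so compare matched constructs on one plate and score reproducible motifs. Keep human lysate for those that still fail.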